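Agar containing 5% LB broth prepares the diatom Phaeodactylum unusually well for receiving DNA from bacteria. Cells grown on it give about twice as many colonies as equal numbers grown without broth, possibly because organic nutrients alter their physiology.

Purified rat insulin-producing cells change the other way. After about six days in serum-free culture they are still alive, but can fail to divide when given a glucocorticoid that works earlier. The cause is unknown. In each case, conditions before treatment govern the response.

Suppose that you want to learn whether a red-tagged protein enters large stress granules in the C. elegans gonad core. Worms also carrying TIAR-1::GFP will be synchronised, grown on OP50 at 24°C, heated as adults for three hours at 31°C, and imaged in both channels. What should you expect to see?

This plan also has a formative period before treatment.

| System | Earlier condition | Treatment | Response |
|---|---|---|---|
| Diatoms | Broth | DNA delivery | Increased |
| Rat cells | Waiting | Glucocorticoid | Lost |
| Worms | 24°C | Heat | Large core granules rare |

The last row is known from worms themselves, and implies no shared mechanism. With few granules to enter, a true component could look diffuse and be dismissed.

Expect large core granules in under 10% of these animals, despite normal oocyte granules. Raise the worms at 20°C from hatching instead, using knock-in tags if transgenes silence. Image immediately after heating, when about 85–100% should have large core granules to examine.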